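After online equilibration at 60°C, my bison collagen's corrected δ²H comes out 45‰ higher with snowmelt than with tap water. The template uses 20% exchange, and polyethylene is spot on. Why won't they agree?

Most likely the correction is wrong, through too large an exchange fraction, possibly with swapped water values. With online equilibration at 60°C, expect roughly 5 to 10% exchange in collagen. The familiar 20% comes mostly from offline methods, where re-adsorbed moisture may inflate it. Overcorrecting makes the lighter water, normally snowmelt, give the higher result. Polyethylene has no exchangeable hydrogen and cannot reveal either fault.

The fraction varies between labs, so check yours. Using scale-normalised values before exchange correction, calculate f = (collagen with tap − collagen with snowmelt)/(tap water − snowmelt).

- If f is positive but well below 0.20, you are overcorrecting and should use your measured fraction. At f = 0.06, this alone explains 45‰ only if the waters differ by about 260‰, so with closer waters look for a second fault. If f is near zero, check that vapour reaches the samples and capsules are loosely folded.
- If f is negative, the waters or run labels are probably swapped. At 6% actual exchange, swapping waters 140‰ apart in your template gives about 45‰.
- If f is near 0.20, check for residual moisture, then the template's signs and cell references. Ignoring fractionation, it should calculate (measured − f × water)/(1 − f).

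Remeasure the waters too, since evaporation could have made the snowmelt heavier than its recorded value.

Fitting f forces agreement, so validate it on a known collagen. If that fails, repeat with fresh waters about 1000‰ apart, identical equilibration and drying, and no exposure to room air.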